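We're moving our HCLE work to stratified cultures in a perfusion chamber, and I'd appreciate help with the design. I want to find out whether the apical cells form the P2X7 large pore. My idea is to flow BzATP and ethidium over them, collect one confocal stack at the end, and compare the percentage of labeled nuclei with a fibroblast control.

Add TO-PRO-3 runs and replace the single stack with a time series. The canonical pore should pass this larger dye as well. HCLE monolayers reach a fibroblast-like ethidium count despite a later start and no detectable TO-PRO-3 entry, so that count can't settle your question. In stratified cultures, some apical cells do admit a little TO-PRO-3 under flow with slightly longer stimulation. Your conditions therefore need their own test.

Run each dye in separate cultures, with IMR90 fibroblasts under matching flow. Include vehicle and selective P2X7 antagonist runs throughout. Apply 100 µM BzATP at 37°C and 5% CO2 and record continuously for 20 minutes. Measure when uptake begins and what percentage of cells stain. Check that every scored apical cell is attached, because cells being shed take up TO-PRO-3 and can mislead you. If you extend stimulation, extend the controls too.

Proceed once the fibroblasts show antagonist-sensitive uptake of both dyes. Treat the same finding in apical cells as support for the pore. If you detect only ethidium, report both dye results with your conditions and leave the pore undecided.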